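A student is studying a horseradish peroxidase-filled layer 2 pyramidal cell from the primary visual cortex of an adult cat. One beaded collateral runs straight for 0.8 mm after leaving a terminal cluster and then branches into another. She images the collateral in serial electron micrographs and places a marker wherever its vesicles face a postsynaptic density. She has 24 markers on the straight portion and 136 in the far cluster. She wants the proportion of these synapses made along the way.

Swellings on such axons differ in how often they form synapses. Nearly all do so inside clusters, but only about half do on the straight links, where the remainder contain mitochondria and no vesicles.

**Question 1. When does this difference affect a synapse count, and does it affect hers?**

It matters when swellings seen under the light microscope stand in for synapses. Counting one synapse for each then overstates the number on links about 1.8-fold. In that case, the two compartments are counted separately and converted with S = N × p, where N is the swelling count and p is about 1 for clusters and 0.55 for links. This student's markers identify the synapses themselves. A swelling without vesicles never received a marker, so her counts need no conversion.

**Question 2. How should she calculate the proportion?**

She first confirms the boundary between the straight portion and the branched cluster. She next checks that each synapse was marked only once, even if it spans several sections. She then adds the counts to get 24 + 136 = 160 and divides 24 by 160. The straight portion makes 15% of these synapses, at a density of 24/0.8 = 30 per millimetre. Multiplying her 24 by 0.55 would erase about 11 contacts that she has actually seen.

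**Question 3. What qualifications belong in her report?**

She should state her criteria for a synapse and mention any lost sections or places where the reaction product obscured the vesicles. She does not need the range of 0.4 to 0.7 used for the synaptic fraction of linking swellings, because she assumed no fraction. Her result describes one collateral, so she would have to compare several cells before generalizing. Finally, finding fewer synapses on the straight portion does not show that they are individually weaker.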